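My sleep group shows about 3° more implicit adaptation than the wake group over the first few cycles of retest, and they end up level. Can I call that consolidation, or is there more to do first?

Not yet. For now you have an early retest advantage in the sleep group. Ending level doesn't count against consolidation, since both groups may share a ceiling, but evidence that sleep benefits adaptation is mixed, and other things can produce 3°. I'd work through these in order.

1. Make sure the measure is implicit. If you used interleaved "go straight to the target" probes, people may sometimes fail to drop their aim. Remembered aiming is strongest early in retest, so better recall after sleep could produce just this kind of brief advantage, even with identical probe schedules. Check whether the sleep group aimed more in those cycles and whether the two gaps close together. Longer reaction times or abrupt jumps in hand angle would also be warning signs. Leakage is hard to measure directly, but matters less if the groups aimed equally.

2. Check that the difference is solid. Compare the groups with end-of-training adaptation as a covariate, subtract baseline biases by target, and report the confidence interval. If you chose those cycles after seeing the curves, treat the result as exploratory.

3. Separate retention from relearning. A gap on the first reaches, before feedback can act, suggests better retention. An equal start followed by a steeper rise suggests greater error sensitivity, once aiming is excluded. Compare each group with its own first exposure too, because implicit adaptation often weakens after washout with feedback, and sleep may have reduced that attenuation.

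4. Rule out time of day. If you compared evening-to-morning with morning-to-evening, sleep is confounded with testing time. Similar initial learning in the two groups is reassuring, but morning and evening controls with a short delay are the better test.

5. Consider waking interference. The wake group spent hours making ordinary reaches, which could erode adaptation without sleep actively strengthening anything. A nap versus quiet rest comparison addresses both this and time of day.

The first three may need only your existing data. If the effect survives, I'd run a preregistered 90-minute nap study, ideally with EEG, with no-feedback blocks immediately before and after the interval, and power it for less than 3°. Use an error clamp, or aim reports on every reach in both sessions, to avoid trial-by-trial switching. If you're writing up now, say "an early retest advantage after an interval containing sleep" and offer consolidation as one interpretation.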